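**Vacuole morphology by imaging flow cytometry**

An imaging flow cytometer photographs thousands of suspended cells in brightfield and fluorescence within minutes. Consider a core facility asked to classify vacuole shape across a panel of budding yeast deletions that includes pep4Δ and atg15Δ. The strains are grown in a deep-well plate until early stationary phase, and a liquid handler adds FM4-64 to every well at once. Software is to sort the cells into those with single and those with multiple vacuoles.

Each fluorescence image records wherever the dye happens to be as the cell passes the camera. FM4-64 enters the plasma membrane first, endosomes next and the vacuolar membrane last. A classifier may therefore read unfinished transport as multiple vacuoles, and collecting more cells does not remove this bias.

Build the run around a chase of about 3 hours at 30 °C for wild type, since the 30 minutes customary for dividing cells is far too brief at this culture age. Do not apply one interval to the whole plate untested. Cells lacking Pep4 or Atg15 are further delayed and commonly remain partly labelled after 3 hours.

Because these figures come from sparse, qualitative evidence, run a preliminary plate sampled at 3, 4 and 5 hours. For each strain, tally rims that agree with brightfield and cells with surface or punctate fluorescence, then select the earliest reliable time. Program staggered dye additions so that wells are read at equal culture age, with wild-type wells accompanying the longer chases. Where no interval succeeds, identify vacuoles independently and state what fraction remained incompletely labelled.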